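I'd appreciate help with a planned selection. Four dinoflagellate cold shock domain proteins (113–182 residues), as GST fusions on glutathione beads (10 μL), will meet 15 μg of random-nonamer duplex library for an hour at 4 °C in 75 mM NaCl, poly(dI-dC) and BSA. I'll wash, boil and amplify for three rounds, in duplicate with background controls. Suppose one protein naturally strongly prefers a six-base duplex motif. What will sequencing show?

I start from what this selection was developed on: soluble transcription factors that recognize ordinary duplex DNA and stay bound through washing. Cold shock domains usually favour single strands, so I wonder whether unpaired library molecules could win instead. That would require substantial single-stranded material, typically from overcycled PCR. Given a strong duplex preference, limited cycling and purified duplex should keep this minor.

The method also assumes that synthetic DNA resembles the natural target. Dinoflagellates replace a substantial share of their thymine with 5-hydroxymethyluracil, which this library lacks. If recognition required that base, the true motif could be missed entirely. However, replacement is partial, and nothing here indicates such dependence, so I would consider it mainly if the selection failed.

Is there enough room for enrichment? There are 262,144 nonamers, all vastly oversampled in 15 μg. A given nonpalindromic hexamer has four positions and two orientations, so it occurs in roughly 0.2% of molecules. As a rough illustration, tenfold enrichment per round would make it the majority after three rounds.

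I therefore expect that protein's reads to show the six-base motif, or its reverse complement, clearly enriched at varying offsets in both duplicates and not in the background controls. Close variants should be enriched less, and some sites may borrow bases from the fixed flanks. Any proteins lacking a preference should resemble background. I would confirm the motif by gel shift, and try a library made with hydroxymethyl-dUTP before interpreting a blank result as nonspecific binding.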